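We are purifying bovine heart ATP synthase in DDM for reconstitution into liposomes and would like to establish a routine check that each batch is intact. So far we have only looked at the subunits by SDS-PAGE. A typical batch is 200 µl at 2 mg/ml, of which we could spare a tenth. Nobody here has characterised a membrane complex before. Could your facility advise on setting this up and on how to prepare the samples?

We'd suggest a native gel plus an oligomycin sensitivity assay for each batch. Your spare 40 µg covers both, and together they show whether F1 and Fo are attached and functionally coupled.

Keep samples on ice, without heating or SDS. Dilute 5 to 10 µg into low-salt buffer near pH 7.5 with 0.05% DDM and 10% glycerol, then spin at 20,000 g for ten minutes. Run a 3 to 12% clear-native gel in the cold, with 0.05% deoxycholate and 0.01% DDM in the cathode buffer, and stain afterwards. Expect one dominant band around 600 to 700 kDa, with any free F1 near 400 kDa. Blue native also works, but its dye can dissociate some intact enzyme.

Measure ATP hydrolysis at 340 nm in a pyruvate kinase and lactate dehydrogenase coupled assay, using 1 to 2 µg enzyme and 2 mM MgATP, with and without 2 µM oligomycin. Inhibition of around 90% is reassuring. If it is low, retest with added phospholipid before rejecting the batch, because delipidation reduces sensitivity.

Keep aliquots of a good batch as your reference. If you suspect aggregation, add analytical size exclusion in DDM. After reconstitution, confirm proton pumping by ATP-driven ACMA quenching that an uncoupler reverses.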